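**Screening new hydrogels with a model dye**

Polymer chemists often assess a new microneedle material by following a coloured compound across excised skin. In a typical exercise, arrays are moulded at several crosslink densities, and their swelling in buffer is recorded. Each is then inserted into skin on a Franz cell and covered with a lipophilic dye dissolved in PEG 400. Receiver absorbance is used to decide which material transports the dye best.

A fair comparison requires every array to remain inserted. These materials draw water from the skin and may scarcely swell in the vehicle. Simply resting a perforated weight on top permits some arrays to rise while still dry, so a good polymer can register no transport.

The cell's own clamp provides more dependable restraint. Skin is attached below a 0.5 mm steel ring, which encircles the array and leaves space for it to expand. After the array has been pressed home for 30 seconds, a rigid open grid is laid across the ring. Donor, grid, ring and skin are clamped together onto the receiver. About 1 mL of dye solution is then added and the donor sealed. Sampling begins within 15 minutes, since the lag can be very short.

This arrangement has been little tested beyond one hydrogel, and the ring should be piloted for each material's thickness and swelling. Inspect all arrays afterwards. A blank receiver accompanied by unswollen needles and an imprint is recorded as a retention failure.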